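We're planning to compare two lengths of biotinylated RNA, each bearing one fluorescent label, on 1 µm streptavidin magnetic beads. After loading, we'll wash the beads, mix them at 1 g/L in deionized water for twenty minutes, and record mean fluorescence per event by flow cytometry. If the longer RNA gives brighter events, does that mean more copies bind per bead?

You're translating "per event" into "per bead". Any detector that lumps neighbours together overstates what each contains. Even in super-resolution images of cells, one fluorescent spot can hold several silica nanoparticles. If your longer RNA makes beads stickier, your events could be similarly crowded, mimicking better binding.

For streptavidin beads this is only a suspicion. But RNA-loaded oligo(dT) beads of that size reach 3–6 µm within minutes in stirred water, probably linked by RNA, while remaining near 1.1 µm in high-salt buffer with SDS. Water is no guarantee of singles.

Examine both preparations microscopically after the twenty minutes. If they clump, try brief sonication in Tris with 0.5 M LiCl and 1% SDS, checking that your RNA stays attached and intact. Compare brightness only between verified single beads.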